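Intensifying a step helps only until the harm it does grows faster than the good.

Microgel manufacture provides one example. Droplets flowing through oil are hardened by light, with the help of an initiator supplied in a surfactant-rich powder. Generous loading can ruin their uniformity, probably because the surfactant destabilises droplet formation. Undercuring is therefore best treated first with longer illumination.

Yeast genetics provides another. Nicking DNA at both ends of a tandem array can add gene copies, but two highly active nicks can achieve less than an unequal pair, possibly because coincident breaks obstruct repair. When expansion stalls, weakening one side is worth trying.

In both, the obvious response to a poor result can spoil it in a new way.

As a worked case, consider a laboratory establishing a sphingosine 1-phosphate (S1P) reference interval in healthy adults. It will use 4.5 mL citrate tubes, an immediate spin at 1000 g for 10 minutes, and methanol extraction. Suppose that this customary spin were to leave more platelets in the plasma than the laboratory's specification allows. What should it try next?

The temptation is again to escalate the step that fell short, although escalation acts on everything present. A longer, harder spin corresponds to more powder or a second strong nick. It removes S1P-rich platelets, but also compresses erythrocytes, which may give up S1P of their own. The platelet specification could then be met while the reference interval was shifted upward.

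Spinning citrate blood at 2000 g or more for 20 minutes can indeed raise plasma S1P slightly. Unlike the yeast problem, however, this one cannot be solved by weakening the treatment, since the platelets must still go. Keep the moderate first spin, transfer the plasma without red cells, and re-spin it at 15,000 g for 10 minutes before freezing. This can remove over 99.9% of platelets, which a second count should confirm. Because laboratories disagree about the effect of hard spins, compare this preparation with a single long, hard spin on the same donors' blood before fixing the protocol.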